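A hasty reader, seeing mice grow obese after an inhibitory receptor subunit is deleted from their adult hypothalamus, would blame overactive neurons. Those neurons do become more excitable at first. Over weeks, however, they can die, probably from the excitation, so the weight gain may really be reporting a brain lesion.

Hearing researchers face a related hazard when they silence inhibitory neurons with light. Too much suppression can abolish the cortex's responses to sound and leave it firing in bursts even after the light is off. Later trials then describe a disturbed circuit, possibly concealing the neurons' normal job. In both fields, pushing too long or too hard changes what is there to be measured.

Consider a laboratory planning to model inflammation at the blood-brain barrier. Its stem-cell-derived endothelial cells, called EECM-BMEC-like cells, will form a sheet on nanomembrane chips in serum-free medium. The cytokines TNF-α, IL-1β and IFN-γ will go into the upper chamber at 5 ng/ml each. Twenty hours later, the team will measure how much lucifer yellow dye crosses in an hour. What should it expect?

Here too, a sustained treatment falls on living material whose tolerance the plan takes for granted. If that material gives way, the instrument still returns a number. The cytokines stand where the deletion and the light did, and the sheet where the neural tissue did. Expect a large leak, easily credited to living cells loosening their junctions, when dye is actually pouring through places where cells used to be.

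No analogy supplies the threshold. It is a particular, unexplained fact that these cultures suffer far below the ng/ml doses common in endothelial work. Overnight, roughly 10 pg/ml of each cytokine activates them, 25 pg/ml disrupts most barriers, and 50 to 100 pg/ml causes visible cell loss.

The team should first compare untreated chips with 1, 10, 25, 50 and 100 pg/ml. Before adding dye, it should search each live membrane for gaps, and report any chips too damaged to assay. With coverage documented and nuclei counted, it can work near 10 pg/ml to study activation, or near 25 pg/ml to study barrier breakdown.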